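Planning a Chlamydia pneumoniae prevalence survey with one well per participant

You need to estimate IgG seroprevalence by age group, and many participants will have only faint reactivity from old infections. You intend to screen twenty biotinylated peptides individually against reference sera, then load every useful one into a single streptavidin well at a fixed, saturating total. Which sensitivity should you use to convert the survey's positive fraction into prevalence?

Use the sensitivity measured on the finished mixture. Pooled peptides usually give less signal than a serum's best peptide does alone, and some positives become negative. The loss might come from antibodies finding fewer matching peptides within reach of their second arm. Borrowing the separate-well sensitivity therefore risks underestimating prevalence. Some laboratories pool with no penalty, so test your own coating as follows.

1. Rank the peptides by reactivity and take the strongest. Mix them equimolarly, at 25 pmol total per well.
2. Run about 15 positive sera, including faint and single-peptide reactors, plus negatives, on the mixture and its individual members. Keep detection identical.
3. Derive each format's cutoff from the negatives at matched specificity. The mixture's cutoff can be higher, which costs further positives.
4. Count the positives lost. Admit a moderate peptide only if it gains more than it loses.

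If faint positives disappear, try fewer or stronger peptides and retain separate wells meanwhile. Once a mixture passes, measure its sensitivity and specificity on independent sera, and use those values to correct the survey.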